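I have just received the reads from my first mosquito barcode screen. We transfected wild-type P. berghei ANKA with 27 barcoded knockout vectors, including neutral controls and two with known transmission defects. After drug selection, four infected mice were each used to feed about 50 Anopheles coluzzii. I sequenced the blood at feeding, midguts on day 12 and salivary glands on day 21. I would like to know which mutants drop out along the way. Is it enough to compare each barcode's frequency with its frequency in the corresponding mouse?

It is, and you can use the counts you already have.

An extra check is needed when mutants are built in a barcoded female-only line and crossed to a male donor. The sterility mutation may then act after fertilization. The Δmap2 barcode, for instance, can slip below its expected 50% and become erratic in mosquitoes, which is why Δhap2 is favored, although the evidence is sparse. You transfected wild-type parasites. They have no shared sterility mutation and no background barcode, so there is no donor line to test and the 50% benchmark does not apply.

First, convert each count to a fraction of all barcode reads in its sample. Mark any mutant under about 1% in the fed blood as unreliable, because a bottleneck of around 20 oocysts per mosquito makes rare mutants fluctuate by chance.

Second, calculate log2(midgut frequency / blood frequency) and log2(gland frequency / blood frequency), pairing each cage with its own mouse. Add a small, consistent pseudocount to the raw counts if there are zeros.

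Third, summarize the four replicates and their spread, and compare each mutant with the neutral controls. Check that both known transmission mutants are depleted at the expected stages.

Fourth, read the two stages together. Loss in midguts points to a defect at or before oocyst growth, including a failure to make fertile gametes. Loss only in glands points to a later defect. Oocyst counts measure DNA, so a mutant that replicates its genome but makes no sporozoites can look healthy on day 12.

Finally, confirm consistent losses with clonal knockouts. Mutants in a pool fertilize one another, and a partner's intact allele can cover a defect from the zygote onward. Describe unchanged barcodes as showing no detectable defect in the pool, since those genes may still be needed.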